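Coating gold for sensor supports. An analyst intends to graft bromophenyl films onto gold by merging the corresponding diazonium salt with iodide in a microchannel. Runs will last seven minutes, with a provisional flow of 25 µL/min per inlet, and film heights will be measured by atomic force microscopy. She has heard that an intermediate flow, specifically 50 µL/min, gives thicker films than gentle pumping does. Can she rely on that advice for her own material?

The thickness of a flow-grafted film can peak at an intermediate pumping rate. For nitrobenzenediazonium and iodide on graphite, short runs at slow or very fast flow stop at about 1 nm, while intermediate flow reaches about 2 nm mid-channel. Anyone who slows down for extra reaction time can lose half the film, and must run for about an hour to recover most of the difference.

The figure of 50 µL/min per inlet is dependable for that chemistry at 10 mM in a channel 400 µm wide, 120 µm high and about 7 mm long, though the true peak could lie somewhat to either side. With another salt on gold, the peak might shift or be absent.

The analyst should therefore bracket her own setting, running 5, 25 and 100 µL/min twice each for seven minutes. At one fixed channel position, she should measure the step across a scratch to bare gold and assess the holes. A flow whose lead exceeds the duplicate spread becomes her standard, with longer runs her first resort for more thickness. Failing a clear lead, she should select on coverage and reagent use.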